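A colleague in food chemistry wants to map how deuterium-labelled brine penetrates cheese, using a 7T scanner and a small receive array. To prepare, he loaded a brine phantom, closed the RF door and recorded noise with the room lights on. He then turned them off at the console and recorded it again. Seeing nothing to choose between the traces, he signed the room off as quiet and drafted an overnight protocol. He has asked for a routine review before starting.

The sign-off is premature, because neither recording is known to be free of lighting interference. A console control can extinguish the lamps while leaving their drivers and power supplies running. Any noise these produce near 46 MHz would enter both traces equally. He needs a reference taken with the lighting circuit isolated at its breaker.

He should ask facilities to locate and label that breaker, which may be in the technical room. They should confirm that he may use it and that ventilation, oxygen monitoring, emergency lighting and the intercom will still work.

His phantom and closed door were good choices. Keeping both, with transmission disabled and gain and bandwidth constant, he should cycle several times through lights on, console off and breaker off. Repetition will show whether a difference is merely drift. For each state, he should inspect every channel's noise spectrum and standard deviation, together with the covariance between channels.

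The cost follows from R, the standard deviation in a given state divided by that with the breaker off. The retained signal-to-noise ratio is 1/R, and the averaging needed rises by R². For example, an R of 1.25 would stretch an eight-hour acquisition to twelve and a half hours.

Unless console-off matches the reference, each run should begin with positioning the cheese, closing the door and switching off the breaker. He should then compare a brief noise scan with a breaker-off reference at similar loading, and examine the door seal and other powered devices if it is higher. The breaker stays off until acquisition ends and goes back on before unloading. Prescans and calibration phantoms need the same conditions, since shared coil weights assume similar noise covariance.

Experience with this precaution is limited to one site, and his room may well be quiet. If isolation changes nothing repeatably, the console control will do, with a retest whenever the lighting is altered.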